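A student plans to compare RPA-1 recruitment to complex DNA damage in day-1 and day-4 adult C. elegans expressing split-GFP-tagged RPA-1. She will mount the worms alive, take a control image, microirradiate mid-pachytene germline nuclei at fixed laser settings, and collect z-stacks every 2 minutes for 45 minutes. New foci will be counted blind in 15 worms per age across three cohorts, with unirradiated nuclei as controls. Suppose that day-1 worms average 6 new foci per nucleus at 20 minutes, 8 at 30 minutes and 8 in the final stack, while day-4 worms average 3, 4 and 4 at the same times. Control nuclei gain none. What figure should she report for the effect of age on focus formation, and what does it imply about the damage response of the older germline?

Let's put the two time courses side by side. Day-1 worms go 6, 8, 8 and day-4 worms go 3, 4, 4, so the ratio is one half throughout.

Could the older worms just be slow, with our window closing too early? If they were, they should still be climbing and narrowing the gap. Between 20 and 30 minutes they gain 0.1 foci per minute, which would add roughly 1.5 more by the end, yet they gain none. Both ages reach 75% of their final count at 20 minutes and level off by 30. Catching up would take a separate late wave as large as the first, and nothing here suggests one.

Could bleaching over about 23 stacks be hiding a continued rise? It would have to cancel new foci almost exactly in both groups, and the twofold gap is already there at 20 minutes, so that is unlikely too.

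We should therefore report about 50% fewer new foci in day-4 adults, 4 versus 8 per nucleus at plateau, with no evident change in timing. The older germline mounts a smaller RPA-1 response to the same irradiation. That fits reduced end resection or RPA loading, although the counts alone do not identify the step or measure completed repair.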